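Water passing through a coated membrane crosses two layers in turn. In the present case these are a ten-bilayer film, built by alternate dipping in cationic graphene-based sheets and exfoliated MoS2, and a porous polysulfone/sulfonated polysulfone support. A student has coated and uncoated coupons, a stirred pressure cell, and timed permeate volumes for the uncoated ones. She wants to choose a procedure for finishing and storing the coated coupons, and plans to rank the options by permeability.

Begin with permeability, A = volume/(area × time × pressure). Resistances in series add, so an intact membrane obeys 1/A(intact) = 1/A(support) + 1/A(film).

If a fraction f of the film comes off, then approximately A(measured) = (1 − f) × A(intact) + f × A(support). Since the bare support is more permeable, peeling raises the reading. Her ranking could therefore reward failure, particularly in never-dried coupons, whose electrostatically bound coating can detach in water.

The first task is thus to bring f to zero. Brief drying helps, plausibly by tightening contact with the support. However, drying also lowers A(support) through pore collapse and can lower A(film) through restacking. It follows that she needs the mildest drying that stops detachment. She should start with 60 °C for 10 minutes, between the final rinse and immersion.

To separate the costs, she should measure coated and bare coupons with and without drying. Expect a decline of around a fifth with nanosheet spacers. Loss beyond the bare support's suggests restacking.

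The equations cannot guarantee adhesion, and the evidence for it is only visual, so she should inspect soaked coupons for bare patches and verify that polyethylene glycol rejection survives storage.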